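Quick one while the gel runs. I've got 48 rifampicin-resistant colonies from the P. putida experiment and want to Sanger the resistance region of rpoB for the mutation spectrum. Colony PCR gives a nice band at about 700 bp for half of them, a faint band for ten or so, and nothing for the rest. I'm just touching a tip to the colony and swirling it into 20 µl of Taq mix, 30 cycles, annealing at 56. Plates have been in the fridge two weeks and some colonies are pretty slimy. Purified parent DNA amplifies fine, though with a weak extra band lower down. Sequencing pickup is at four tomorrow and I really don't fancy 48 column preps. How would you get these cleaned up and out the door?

I'd redo all 48 from diluted boiled lysates, then use an enzymatic cleanup. Your likeliest problem is too much cell material and slime inhibiting the Taq.

Suspend a barely visible speck from each colony edge in 100 µl of water, heat at 95 to 98 °C for 10 minutes, spin hard, and use 1 µl of supernatant per 25 µl reaction. Run 35 cycles with a 45 to 60 second extension. Restreak the colonies tonight too, so you have fresh material for any failures.

The lower band could give mixed traces and will survive enzymatic cleanup. Today, try a 56 to 64 °C gradient on parent DNA and two failed colonies' lysates, neat and diluted tenfold. Take the highest temperature giving a strong single band, then run the full set overnight with parent and water controls. If there's no time for that, try 60 °C.

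Tomorrow, check 3 µl on a gel. Add 2 µl of ExoSAP-IT to 5 µl of product, incubate for 15 minutes each at 37 and 80 °C, and dilute to your provider's specification. Many providers will do the cleanup for you, so ask. If the extra band persists, use an internal sequencing primer if you have one, or gel-purify just the affected samples.

One read should cover it, provided the primer sits at least 50 bases from the first codon of interest. Include the parent as your reference.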